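In at least one colony of mice carrying the Atf4 floxed allele MGI:4360510, homozygotes lack detectable ATF4 induction even without Cre. Wild types make the protein in their dorsal root ganglia 24 hours after sciatic nerve crush, but homozygotes do not, although the injury marker p-c-Jun rises normally. The usual design treats Cre-negative floxed littermates as normal controls. Here it would compare two deficient groups, and you could wrongly conclude that ATF4 does not matter.

The inserted loxP-flanked neo cassette alters the splice donor sequence at the start of intron 1. This is the likely explanation, though other effects of the cassette are not excluded. Sequencing the junction reveals the change but cannot tell you how much protein remains.

Cre-negative homozygotes reportedly have small eyes, low body weight and poor survival to adulthood, which suggests a body-wide defect. Target genes can mislead you. In injured ganglia, induction of Chac1 and Eif4ebp1 is reduced, but Ddit3 and Ppp1r15a are still induced, so checking only Ddit3 and Ppp1r15a would miss the problem there.

By default, assume that homozygotes of this line are deficient throughout the body, and use true wild-type controls. Allow for the same defect in other colonies, including stocks with neo removed, but confirm the loss in your own mice before using them as knockouts. For tissue-specific questions, knockdown is a workable option. In retina, AAV2-delivered shRNA against Atf4 reduces Chac1 induction after optic nerve crush, but transduction varies, and suppression is only partial even in well-transduced regions.

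The problem does not extend to every floxed allele. At least some floxed Map3k12 and Eif2ak3 alleles give clear Cre-dependent effects, although that alone does not establish wild-type expression without Cre.

Before building Cre cohorts with this or an unvalidated floxed allele, blot the protein in about three Cre-negative homozygotes and three wild-type littermates, using your target tissue with and without any stimulus needed to induce it. Confirm the stimulus with an independent marker, such as p-c-Jun after nerve crush, and make sure the wild types give a clear band. If homozygotes match wild types, confirm loss after Cre and proceed. If their band is weak or absent, keep wild-type controls and switch to knockdown or a validated allele for tissue-specific work.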